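Does finding more of something mean that more is arriving? Chromosome researchers often take the packaging protein H3.3 as a sign that DNA's protein spools are being replaced rapidly. Yet at certain boundaries of silenced DNA in fly cells, it peaks where replacement is slower than nearby, possibly because long-lived spools there favour it. Any stock reflects length of stay as well as supply.

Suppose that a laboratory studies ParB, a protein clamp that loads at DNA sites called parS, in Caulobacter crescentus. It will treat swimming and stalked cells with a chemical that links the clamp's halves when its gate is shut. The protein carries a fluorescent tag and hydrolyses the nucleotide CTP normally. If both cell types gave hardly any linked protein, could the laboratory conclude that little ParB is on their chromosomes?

Shut clamps, like H3.3, are a stock being used to infer an activity. Here the risk runs the other way: if gates reopen promptly, few will be caught shut however many have loaded, and a well-occupied chromosome will be declared bare.

In Bacillus subtilis, the corresponding cross-link, T22C, is barely detectable although ParB crowds around parS, apparently because much of that protein has an open gate. Disabling hydrolysis gives a strong signal, but largely without needing parS. Neither version measures loading.

For Caulobacter this is only a suspicion, but it leaves the conclusion unsupported. The laboratory should retrieve ParB with antibodies and quantify the attached DNA by ChIP-qPCR, comparing recovery relative to input at parS, beside it and far away. It should also image the fraction of ParB in foci. Strong enrichment alongside faint cross-linking would show that the gate signal misses bound protein.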